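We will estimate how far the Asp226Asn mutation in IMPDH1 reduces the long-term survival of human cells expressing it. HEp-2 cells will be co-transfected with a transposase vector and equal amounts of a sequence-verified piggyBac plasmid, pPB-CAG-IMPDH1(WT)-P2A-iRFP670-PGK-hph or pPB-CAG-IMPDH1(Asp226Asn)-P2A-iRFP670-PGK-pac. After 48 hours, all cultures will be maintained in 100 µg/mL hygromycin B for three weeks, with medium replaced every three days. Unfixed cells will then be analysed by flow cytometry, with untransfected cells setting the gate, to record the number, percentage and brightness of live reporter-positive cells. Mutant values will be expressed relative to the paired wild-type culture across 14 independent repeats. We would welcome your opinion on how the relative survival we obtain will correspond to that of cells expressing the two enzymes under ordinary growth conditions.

Hygromycin stress would matter little if both cultures were equally protected, but they are not. The wild-type plasmid carries hph, which confers hygromycin resistance, whereas the mutant carries pac, which confers puromycin resistance. At a dose that selects effectively, mutant-transfected cells will die alongside untransfected cells, probably within one to two weeks, while wild-type integrants expand. All 14 repeats will share this bias. Rebuild the mutant plasmid with PGK-hph and include an untransfected kill control before starting.

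As designed, relative survival will be close to zero even if Asp226Asn is harmless, and it will tell you nothing about survival under ordinary growth conditions.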